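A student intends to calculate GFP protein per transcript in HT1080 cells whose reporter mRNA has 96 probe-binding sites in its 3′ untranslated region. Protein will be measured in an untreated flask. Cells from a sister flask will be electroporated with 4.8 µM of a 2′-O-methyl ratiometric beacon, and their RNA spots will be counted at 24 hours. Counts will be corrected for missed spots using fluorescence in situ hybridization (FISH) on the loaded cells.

1. Which way will the ratio be wrong?

It will be too low. In this reporter, 1.6–4.8 µM beacon raises mRNA at 24 hours, inflating the denominator. Protein rises too, so measuring both in loaded cells would not give a normal baseline.

2. Why doesn't the FISH correction help?

FISH counts the same enlarged RNA pool.

3. What should the student do?

Load 0.4–0.8 µM, which detects equally well without noticeably changing expression. Count between 30 minutes and 5 hours, before detection deteriorates further, correct for missed spots at that time, and divide protein per cell by that count.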